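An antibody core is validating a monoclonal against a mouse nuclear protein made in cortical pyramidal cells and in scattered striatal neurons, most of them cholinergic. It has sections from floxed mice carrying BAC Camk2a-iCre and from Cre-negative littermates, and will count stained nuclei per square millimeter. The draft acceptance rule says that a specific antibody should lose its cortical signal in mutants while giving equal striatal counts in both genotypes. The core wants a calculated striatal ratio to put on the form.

Entering a ratio of 1 could fail a good antibody. That value assumes Cre acts only in projection neurons, whereas this driver also recombines in about four fifths of striatal cholinergic interneurons.

Consider how a nucleus becomes negative. Cre need only appear once, because excision is permanent, whatever adult CaMKIIα staining shows. Cholinergic cells are under 2% of striatal neurons, so excision in them barely alters a driver's overall pattern, yet here they supply most of the count.

Let controls have N positive nuclei per square millimeter, of which a fraction f are cholinergic. If a fraction r of those recombine, N × f × r nuclei go dark. Provided old protein has cleared and other expressing cells are spared, dividing the remainder by N gives:

mutant/control = 1 − f × r.

To apply this, first confirm the exact driver, because Camk2a lines differ. Obtain f by co-staining controls for the protein and choline acetyltransferase (ChAT), noting also what share of ChAT cells express the protein. Obtain r from a Cre reporter cross, dividing reporter-positive ChAT cells by all ChAT cells. With f near 1 and r near 0.8, the ratio is about 0.2.

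Then measure positive nuclei per square millimeter in matched sections of both genotypes. Loci differ in efficiency, so a readily deleted allele may approach 0.1, while a resistant one stays higher. Count ChAT cells separately. Unchanged density indicates living neurons that lack the protein, whereas a drop suggests death or ChAT downregulation.

The value 0.8 has narrow support, from rostral dorsal striatum of young mice, so put your own r on the form. Should these mice later be phenotyped, separate cortical from cholinergic effects with cortical viral Cre or ChAT-Cre. The latter also targets basal forebrain, so expression there calls for striatum-restricted deletion or local rescue.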